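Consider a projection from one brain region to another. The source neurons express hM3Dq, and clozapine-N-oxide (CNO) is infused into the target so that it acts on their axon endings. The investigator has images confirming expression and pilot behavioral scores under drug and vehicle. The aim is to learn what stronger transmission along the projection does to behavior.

Record evoked transmission before and during CNO before treating this manipulation as activation. The reason follows from how a synaptic response arises.

Mean current is approximately I = Npq, where N counts release sites, p is release probability, and q is the response to one vesicle. At the cell body, hM3Dq promotes firing. At the terminal, Gq signaling may raise or lower p, so somatic excitation cannot fix the sign of the effect.

If N and q stay constant, the fractional change in I equals that in p. Therefore, co-express channelrhodopsin, evoke currents in slices lacking the source cell bodies, add 10 μM CNO, and compute 100 × (CNO − baseline)/baseline. Either sign is possible, so test two-sided and include channelrhodopsin-only controls. Lower p also spares vesicles for a second pulse 50 ms later, so a rising second-to-first amplitude ratio supports reduced release.

For rat ventromedial prefrontal input to basolateral amygdala, tentatively expect to lose about a third. That estimate rests on sparse slice evidence, and laboratories differ, so establish the sign at your own synapse.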